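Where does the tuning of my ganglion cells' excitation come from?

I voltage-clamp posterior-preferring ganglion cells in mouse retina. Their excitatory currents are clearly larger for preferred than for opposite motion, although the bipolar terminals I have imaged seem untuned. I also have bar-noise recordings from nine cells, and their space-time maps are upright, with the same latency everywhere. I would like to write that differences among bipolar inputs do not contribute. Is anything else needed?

Best answer: Map individual terminals in both space and time before writing that. Inputs with identical kinetics can generate nearly as much selectivity as a kinetic gradient if their field sizes, orientations or surrounds differ. Each bar drives many overlapping inputs, so your map can stay upright, even under perfect clamp.

Image glutamate in small regions, since merged terminals look falsely wide. Show independent black or white 20 µm bars perpendicular to the preferred axis until split-half maps agree, then add other orientations. Average responses after bar onset in 20 ms bins. Extract central kinetics, half-maximum width at peak response, elongation and flanking surround. Regress each against position along the preferred axis, grouping by cell and mouse. A size mechanism predicts wider fields where preferred motion exits.

Then sum the fitted inputs, predict held-out motion responses at several speeds, and equalize one property at a time to see how much tuning disappears. That check matters because these mechanisms come from models, and their prevalence in tissue is unknown.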